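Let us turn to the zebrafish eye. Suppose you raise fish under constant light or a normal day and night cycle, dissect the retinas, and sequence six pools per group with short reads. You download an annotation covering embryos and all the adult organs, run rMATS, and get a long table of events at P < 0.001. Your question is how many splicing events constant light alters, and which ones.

If you simply count those rows, you may credit light with changing splice forms that the retina never makes. rMATS gets its event templates from the annotation, and you have given it isoforms from fin, gut and embryo. With exactly the same reads, those additions can produce a much longer significant list. Some of the new entries will be real, and others will describe absent structures.

How can something absent be significant? The likely explanation, still untested, is that it shares a junction or exon with a retinal isoform whose reads really do change. Your P value responds to that change. It never asks whether both paths exist, so even your strict cutoff lets some false events through.

Here is what you do. First, take the same alignments, since annotation influences mapping too, and run them again with only isoforms supported in either lighting group. Don't prune hard, or real events will go.

Second, line up the two lists by coordinates, remembering that the paths may trade labels. Flag whatever appears only with the big annotation. A flag means you should look closer.

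Third, and this matters most, make each path prove itself. Does the whole path fit a transcript seen in retinal long reads or other independent retinal evidence? If you have no such data, require split reads over every junction that defines it. For a cassette exon, I want reads entering the exon, reads leaving it, and reads skipping it. Adding the first two together could hide a zero. Pool the lighting groups, because a true switch may show just one form in each.

Finally, divide unsupported calls by all significant calls for each annotation, and watch how that fraction moves as you vary the minimum read count. Report it, because nobody can give you the figure for retina in advance. These checks are sensible but unvalidated, so confirm the events your story rests on by RT-PCR.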